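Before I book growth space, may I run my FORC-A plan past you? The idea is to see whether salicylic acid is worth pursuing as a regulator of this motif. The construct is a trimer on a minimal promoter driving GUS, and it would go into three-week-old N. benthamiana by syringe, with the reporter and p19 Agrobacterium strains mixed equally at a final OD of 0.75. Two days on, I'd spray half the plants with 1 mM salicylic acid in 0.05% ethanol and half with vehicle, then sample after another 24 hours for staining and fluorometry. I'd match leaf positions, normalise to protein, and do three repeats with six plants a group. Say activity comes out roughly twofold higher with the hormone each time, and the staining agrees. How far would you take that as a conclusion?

I'll trace the signal from the bacteria onwards. T-DNA must first reach the nucleus, and salicylic acid can inhibit Agrobacterium and its virulence genes. By day two, though, most transfer has happened, and any remaining harm would lower GUS, so it cannot readily explain a rise.

Next the DNA is transcribed, and the RNA is translated or silenced. The hormone could act on the minimal promoter or a nearby vector enhancer, or alter p19 supply. However, a typical minimal 35S promoter lacks the salicylate-responsive as-1 element, and p19 is already accumulating, so a doubling by these routes seems less likely, though not excluded.

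Finally, GUS is extracted and divided by protein. Enzyme made before spraying persists in both groups, which tends to understate induction. Soluble protein would have to halve in a day to fake the result, which is unlikely at 1 mM, and staining doesn't depend on that denominator.

I would conclude that salicylic acid reproducibly raises this reporter's output about twofold in N. benthamiana under these conditions, and is worth pursuing. I'd book the space. Before claiming that it acts through FORC-A specifically, I'd compare a mutated trimer in the same backbone.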